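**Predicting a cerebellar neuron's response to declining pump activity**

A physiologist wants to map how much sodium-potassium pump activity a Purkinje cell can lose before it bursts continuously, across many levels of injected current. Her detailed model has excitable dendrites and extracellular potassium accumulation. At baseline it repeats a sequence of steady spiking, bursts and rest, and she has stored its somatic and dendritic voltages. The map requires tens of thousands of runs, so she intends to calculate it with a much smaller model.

Most people would first merge the branches and correct for lost membrane. To see why that can distort the map, consider where steady spiking comes from. The soma fires tonically while potassium current restrains the dendritic calcium spike generator, and bursts begin when restraint fails. Tight coupling probably lets the soma overcome it at once, so a shortened cell can lack tonic firing before any pump is blocked.

1. Axial conductance scales with cross-sectional area, so merged branches take radius R = √(Σrᵢ²), with length Σ(lᵢrᵢ)/Σrᵢ. Form three successive cylinders this way and leave the soma alone.

2. Each length is an average of branch lengths, so the chain is much shorter than the original paths. Extra membrane adds load without adding separation. A cylinder's axial resistance is ρL/(πR²), so a long, thin one supplies separation with little membrane. Insert one after the soma, with the dendrites' active and passive properties. Give it and its dendritic neighbor smooth-dendrite capacitance, and the outer pair spiny-dendrite capacitance.

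3. Membrane totals scale with area. Define C as original dendritic area divided by reduced dendritic area, including the new cylinder. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.

4. Because resistance depends on resistivity ρ, length must be tuned at her value. This is the decisive step. Start at 400 µm long and 3 µm across, and update C with each change. Lengthen if bursts begin immediately, and search both ways if they disappear. Require all three phases, with no calcium spikes during tonic firing and one per burst.

5. Faster potassium accumulation shortens the tonic phase, so start by dividing its rate coefficient by C, then fit tonic duration.

Before calculating the map, confirm that progressive pump block takes both models through continuous bursting into depolarization block. The method's support is qualitative and limited to one hand-tuned model, so verify selected boundary points in the detailed cell.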